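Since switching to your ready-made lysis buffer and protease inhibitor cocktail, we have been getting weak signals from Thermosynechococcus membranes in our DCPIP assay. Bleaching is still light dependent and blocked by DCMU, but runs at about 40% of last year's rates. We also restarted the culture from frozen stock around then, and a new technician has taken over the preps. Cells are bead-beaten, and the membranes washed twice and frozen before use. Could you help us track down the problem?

The buffer change is my first suspect. Your DCMU result shows that the signal still comes from PSII, but general-purpose lysis reagents can damage its oxygen-evolving complex.

- Check both labels for detergent, EDTA or EGTA. Use an EDTA-free cocktail and a detergent-free buffer, such as 40 mM MES at pH 6.5, 10 mM each of MgCl₂ and CaCl₂, 1 M betaine and 10% glycerol. EDTA can also strip the light-harvesting phycobilisomes, so suspect this if the washes are bluer than before and saturating light narrows the gap between preps made with old and new reagents.
- Handling is next likeliest. Beat in 15 to 30 second bursts with cooling between, work in dim light and snap-freeze single-use aliquots. Check that the chlorophyll measurement, lamp and assay temperature match last year's.
- The culture may not have recovered. If growth or whole-cell oxygen evolution is low, subculture it a few more times or revive another vial.

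To separate these, have your technician split one harvest four ways, using the old and new buffers each with the old and new inhibitors, and assay before and after freezing. Recovery with an old reagent identifies the culprit, while loss only after thawing points to cryoprotection. If all four are low, have an experienced colleague prepare the same culture.

Should our buffer or cocktail be responsible, return to your previous formulation for this assay and send us the product and lot numbers so we can investigate.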